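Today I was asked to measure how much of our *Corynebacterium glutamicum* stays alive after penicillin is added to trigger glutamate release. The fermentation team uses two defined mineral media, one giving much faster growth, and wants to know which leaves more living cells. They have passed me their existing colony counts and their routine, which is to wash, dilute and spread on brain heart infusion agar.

I need to separate death by penicillin from death on the plate. Rich agar can miss most wall-damaged survivors of fast growth, falsely favoring the slower medium. That is known mainly from *E. coli*, so I will test it here. I'll dilute washed cells tenfold to extinction, at least in triplicate, in their own penicillin-free medium. Once turbid wells stop appearing, I'll read a most probable number table and divide by the matching pretreatment estimate. I'll also plate each suspension, keeping agar only for conditions where the two counts agree.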